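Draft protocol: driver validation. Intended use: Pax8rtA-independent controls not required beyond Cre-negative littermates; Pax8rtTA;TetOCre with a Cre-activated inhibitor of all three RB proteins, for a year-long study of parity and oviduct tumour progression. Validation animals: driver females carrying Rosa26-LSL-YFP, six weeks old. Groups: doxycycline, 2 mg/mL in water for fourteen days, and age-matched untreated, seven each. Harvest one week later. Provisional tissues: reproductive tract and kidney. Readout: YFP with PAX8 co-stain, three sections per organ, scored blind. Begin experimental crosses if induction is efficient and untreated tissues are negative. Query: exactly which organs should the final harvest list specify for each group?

What must this validation protect? The mice need to stay healthy through pregnancies and a year of follow-up. Recombination is permanent, and inhibiting all three RB proteins can drive growth in many tissues. So I care about any organ that could become diseased before the oviduct does.

Are the tract and kidney enough? They cover the main expected sites. But this driver also acts in some liver cells, and the thyroid expresses native PAX8. TetOCre may also fire without doxycycline, outside the PAX8 lineage. Cre-negative littermates cannot reveal that.

Would a little stray recombination matter? Suppose it hits one cell in ten thousand, in an organ of ten million cells. That gives a thousand founders. Doubling every three weeks would turn them into roughly a hundred million cells within a year. Many would die or stall, but the margin is large. A clean kidney says nothing about this elsewhere.

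Where would growth end the study soonest? The pituitary, thyroid and choroid plexus are sensitive to RB pathway loss. So is thymic epithelium. A small epithelial population supports a far larger mass of thymocytes, so its expansion can enlarge the thymus until breathing fails. That worries me most, though I can't be sure your driver recombines there.

Would three sections catch it? They sample around one percent of a small organ, or less. A thousand scattered cells might yield only a handful. I would therefore count even rare YFP cells, including those without PAX8.

I would specify the same list for both the doxycycline and untreated groups: oviducts, ovaries, uterus with cervix and vagina, kidneys, liver, thymus, thyroid, pituitary, and brain including choroid plexus. Section the thymus intact so its epithelium is retained. If YFP appears reproducibly in any of the last four organs in either group, hold the main crosses until a small inhibitor cohort shows acceptable survival.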